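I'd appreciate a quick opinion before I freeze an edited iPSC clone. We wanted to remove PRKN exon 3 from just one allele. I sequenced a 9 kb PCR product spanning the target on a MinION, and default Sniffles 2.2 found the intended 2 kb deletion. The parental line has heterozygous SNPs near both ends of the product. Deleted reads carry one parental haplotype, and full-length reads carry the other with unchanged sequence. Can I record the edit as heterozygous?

Yes, record it as heterozygous. A lone Sniffles call needs a wider depth check when a large event on the other allele could have gone unreported, as happens in genome data when candidates over 50 kb fail the coverage filter. Your product is only 9 kb, so that filter never applies, and the SNPs show that you read both alleles across the target. Relaxing the setting would add nothing. Take the breakpoints from the deleted reads, note which haplotype was edited, and freeze the clone after your usual quality checks.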